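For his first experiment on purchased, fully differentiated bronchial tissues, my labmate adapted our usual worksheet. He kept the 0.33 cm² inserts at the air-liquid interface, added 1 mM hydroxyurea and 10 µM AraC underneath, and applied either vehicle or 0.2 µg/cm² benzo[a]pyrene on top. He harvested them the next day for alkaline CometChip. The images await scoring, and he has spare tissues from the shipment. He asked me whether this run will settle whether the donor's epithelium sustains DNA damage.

I told him that a negative result would settle little. The chief weakness is the inhibitor strength. Our worksheet suits monolayers, but differentiated bronchial tissue accumulates breaks from that mixture alone, so his baseline may be high enough to obscure a real effect. His benzo[a]pyrene dose is also in the range where this tissue may give no significant signal.

He still needs inhibitors to keep excision intermediates open. I recommended 0.25 mM hydroxyurea with 2.5 µM AraC as the likely working pair. Support for those numbers is slim, so the spare tissues should go toward confirming them for this donor and medium.

He should make twofold dilutions of his present mixture down to 0.125 mM/1.25 µM, retain the full-strength condition, and include medium with neither drug. Each stays underneath for the entire 24 hours and gets both vehicle and treated inserts. After washing off mucus, he should apply 25 µL of 30 µM benzo[a]pyrene in buffered saline containing 0.5% DMSO. The surface dose is then 7.5 µg/mL × 0.025 mL ÷ 0.33 cm², or about 0.57 µg/cm².

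At harvest, the scraped cells need 10 minutes at 37°C in 0.025% trypsin plus 0.75 mg/mL collagenase, followed by trypsin inhibitor, dispersal and dilution. They should go straight into 40 µm microwells, since waiting on the bench adds background.

Using median percent tail DNA per insert, he should pick a mixture that shows a clear response, causes no toxicity alone, and holds controls near 20%, with 20–30% as the ceiling. He can then cover roughly 0.04–1.14 µg/cm² with and without it, judging each arm against its own vehicle.

I also asked for CYP1A1 induction to show metabolic competence, along with apical lactate dehydrogenase and barrier resistance, because the highest dose can injure inhibitor-treated tissue.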